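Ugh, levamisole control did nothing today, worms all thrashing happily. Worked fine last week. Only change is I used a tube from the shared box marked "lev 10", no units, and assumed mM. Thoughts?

I'd blame the tube. If "10" meant 10 µM, you dosed a thousand times too low. Make fresh stock (24 mg of levamisole hydrochloride in 10 mL of water gives 10 mM) and test it beside the mystery tube on the same worms at your usual dilution.

- If only the fresh stock works, the tube was too dilute, degraded or mislabelled. A 10 mg/mL stock is about 42 mM, so that mix-up wouldn't explain it.
- If both work, it was probably a pipetting slip today.
- If neither works, check the dilution arithmetic and try a fresh batch of known susceptible worms.

You could also add fresh stock to today's control wells for a quick answer. Repeat the run regardless, and freeze your own labelled aliquots.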